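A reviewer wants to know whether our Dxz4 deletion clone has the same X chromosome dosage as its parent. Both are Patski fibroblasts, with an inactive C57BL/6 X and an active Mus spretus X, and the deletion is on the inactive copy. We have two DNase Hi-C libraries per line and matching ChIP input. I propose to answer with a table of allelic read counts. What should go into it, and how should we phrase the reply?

Make the headline figure a ratio based solely on trans (between-chromosome) pairs. Cis pairs add an apparent 10–20% or so to the inactive X (Xi) in these libraries, and a deletion clone can gain more than its parent. A table of total counts could therefore suggest extra chromosomes, even after division by the parental value.

Filter each library to nonduplicate primary alignments with MAPQ ≥ 30, and count the ends of allele-assigned trans pairs. With B for C57BL/6 and S for spretus, report [B(X)/S(X)] / [B(genome)/S(genome)]. One Xi per active X gives a value within a few percent of 1. Add columns for the all-pairs ratio, the ChIP input ratio and each autosome's allelic balance. Trust the input if it conflicts with Hi-C.

If trans and input values are both near 1, you can write, "Both lines have approximately equal representation of the two X chromosomes." Claiming that mosaicism is excluded, or that refolding caused any all-pairs excess, would outrun your evidence.

Send the trans ratios with the input values, adding X-paint FISH if you see an imbalance or need to distinguish 1:1 from 2:2.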